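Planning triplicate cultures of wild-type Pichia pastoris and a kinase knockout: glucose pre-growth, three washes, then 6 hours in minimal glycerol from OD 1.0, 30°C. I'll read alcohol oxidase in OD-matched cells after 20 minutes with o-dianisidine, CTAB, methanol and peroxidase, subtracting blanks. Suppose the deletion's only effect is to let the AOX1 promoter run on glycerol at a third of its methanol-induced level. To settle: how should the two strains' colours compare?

I start with what each strain carries into the assay. Glucose represses AOX1 in both, and the washes remove it. Glycerol keeps the wild type repressed, while the knockout gets six hours at a third of induced transcription. This promoter is so strong that a third should still produce plenty of enzyme.

Could the wild type exhaust its glycerol and derepress? From OD 1.0, I'd expect roughly two doublings at most, which shouldn't consume the usual 1% or so. Even derepression gives only a few percent of induced expression. Nor should the assay's methanol induce much in 20 minutes in CTAB-permeabilised cells.

Next I wonder whether the knockout's protein will be active, since it needs FAD, peroxisomal import and assembly into octamers. Glycerol-grown cells have fewer, smaller peroxisomes than methanol-grown cells, but they do have working import machinery. Incomplete assembly could lower the yield, but it would have to fail almost entirely to erase the difference, which seems unlikely.

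Then there is catalase, which competes with the added peroxidase for hydrogen peroxide. Even if both strains have the same amount, that loss doesn't cancel on blank subtraction, because it removes a share of the signal. Still, excess peroxidase captures low concentrations of peroxide well, so I'd expect some dimming at worst. Turbidity and methanol-independent colour should largely cancel with matched cells and no-methanol blanks.

I therefore expect the knockout to turn clearly reddish-brown, while the wild type stays nearly colourless and close to its blank. I wouldn't expect exactly a third of the colour of a methanol-induced culture, since enzyme accumulation, peroxide capture and saturation of the colour all intervene, but the comparison you plan should show the difference clearly.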